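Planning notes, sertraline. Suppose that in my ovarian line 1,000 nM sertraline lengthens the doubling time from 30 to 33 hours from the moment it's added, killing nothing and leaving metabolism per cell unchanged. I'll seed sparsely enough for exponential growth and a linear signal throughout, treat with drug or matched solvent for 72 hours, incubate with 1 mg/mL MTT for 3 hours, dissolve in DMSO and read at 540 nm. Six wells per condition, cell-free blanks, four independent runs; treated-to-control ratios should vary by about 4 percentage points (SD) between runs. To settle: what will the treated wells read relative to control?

The 72-hour endpoint covers only 2.4 control doublings, so a mild slowing has limited time to accumulate. Could it be missed? That would take a delayed onset or a gap comparable to the noise, and this effect starts immediately. Controls grow 2^(72/30), or 5.28-fold, while treated cells grow 2^(72/33), or 4.54-fold. With metabolism per cell unchanged and a linear signal, blank-subtracted absorbance follows cell number, giving a ratio of 0.86. Four runs give a standard error of about 2 percentage points, so the 14-point drop is roughly seven standard errors, and 72 hours is enough. Treated wells should read about 86% of control, with most runs between 82% and 90%.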